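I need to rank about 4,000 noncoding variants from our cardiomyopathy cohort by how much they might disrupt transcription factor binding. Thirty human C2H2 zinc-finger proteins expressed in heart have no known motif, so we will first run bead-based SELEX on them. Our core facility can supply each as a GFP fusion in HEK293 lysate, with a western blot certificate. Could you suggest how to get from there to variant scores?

Whether SELEX yields a motif for a zinc-finger array depends heavily on where the protein was made. Expect roughly half your proteins to work from wheat germ extract, but only about one in six from HEK293 lysate. Every failure leaves a factor whose sites you cannot score, and the certificate only establishes expression.

1. Put the thirty inserts into an SP6 vector with N-terminal eGFP, adding array-only versions of large proteins.
2. Make them by coupled wheat germ transcription-translation, budgeting 5 µL per selection per cycle.
3. Capture them on anti-GFP beads, wash, and select in zinc-supplemented buffer.
4. Accept motifs that enrich and are confirmed by another assay, or at least a replicate.
5. Order the core's lysates for the failures. When both sources work, their motifs generally agree.
6. Score each variant as the difference between its alleles' best motif scores. Mark factors without motifs as untested.

Those yields are rough, so running a few identical constructs from both sources together, including known binders, is a useful check.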